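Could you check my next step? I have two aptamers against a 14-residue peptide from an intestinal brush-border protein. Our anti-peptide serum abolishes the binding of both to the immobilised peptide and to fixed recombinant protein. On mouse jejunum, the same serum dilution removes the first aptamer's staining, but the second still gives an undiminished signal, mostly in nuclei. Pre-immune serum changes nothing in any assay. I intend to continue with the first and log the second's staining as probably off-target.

Go ahead as you propose. Persistent staining can mislead when an antiserum covers only part of a peptide and the aptamer binds the remainder. Your serum, however, stops the second aptamer from binding both the peptide and the fixed protein. It plainly contains antibodies that obstruct this aptamer's site, so there is no reason to search for an uncovered epitope.

The loss of the first aptamer's signal also shows that the block works in jejunum, and your pre-immune controls argue against general interference by serum. The remaining nuclear signal is best explained by binding to something else.

First, record that the second aptamer binds purified target but gives probably off-target staining under these conditions. File the purified-target blocking results beside the images, since they justify that conclusion far better than the nuclear location does.

Then take the first aptamer through your usual validation. Keep exposure settings matched between blocked and unblocked sections, include an unrelated aptamer, and stain knockout jejunum if you can obtain it, since that is the stronger specificity test.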